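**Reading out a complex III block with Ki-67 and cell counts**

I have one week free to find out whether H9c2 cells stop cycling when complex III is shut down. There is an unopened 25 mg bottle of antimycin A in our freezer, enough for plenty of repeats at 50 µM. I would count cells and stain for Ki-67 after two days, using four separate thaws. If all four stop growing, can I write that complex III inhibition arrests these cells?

**Best answer:** Not from that design. In H9c2 cells, some lots of antimycin A arrest growth at 50 µM, while others leave proliferation largely intact. Your four thaws would all receive the same material, so their agreement would not show that complex III is responsible. Order two more lots from different suppliers. Run all three side by side against DMSO, using one serum batch throughout, and keep your counts and staining. Give each lot its own result, and hold back the sentence about complex III until you have that comparison.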